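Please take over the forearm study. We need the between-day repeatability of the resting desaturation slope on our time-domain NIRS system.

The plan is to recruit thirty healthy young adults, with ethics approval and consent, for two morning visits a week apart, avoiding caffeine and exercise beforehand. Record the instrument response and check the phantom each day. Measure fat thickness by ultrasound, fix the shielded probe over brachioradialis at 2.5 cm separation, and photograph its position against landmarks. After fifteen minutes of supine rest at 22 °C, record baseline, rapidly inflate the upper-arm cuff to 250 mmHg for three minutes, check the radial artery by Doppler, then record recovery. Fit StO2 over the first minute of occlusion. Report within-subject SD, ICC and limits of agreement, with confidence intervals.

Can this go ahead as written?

For the slope to reflect resting muscle oxygen use, we need the light to reach muscle, blood flow to stop, and oxygen to remain plentiful during the fitted interval. We can check each condition against this forearm setup.

Depth comes first, because the usual optical model treats tissue as uniform, whereas an arm has skin and fat above the muscle. Thick fat would dilute the muscle signal and flatten the slope. Over brachioradialis in healthy young adults, however, that layer is usually only a few millimetres, as a rough figure, and time-domain measurements at 2.5 cm should sample well beneath it. Ultrasound will identify unusual participants, and fat thickness will hardly change in a week. The muscle is narrow, so repositioning could matter, but photographs and landmarks limit that error, and what remains belongs in a between-day estimate.

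Next, we consider the cuff. Slow or incomplete occlusion would let arterial blood enter after the veins close, distorting the slope. Rapid inflation to 250 mmHg should comfortably exceed systolic pressure in this group, and Doppler checks that flow has stopped. Some blood may redistribute initially, but that should contribute little across a full minute. Resting muscle generally takes several minutes to approach a plateau, so the chosen window should be close to linear. Myoglobin contributes alongside haemoglobin, which affects physiological interpretation but does not undermine repeatability.

Finally, we ask what else could differ between visits. Daily instrument response and phantom measurements address drift, while morning scheduling, supine rest, controlled temperature and the caffeine and exercise restrictions limit physiological variation. Three minutes of ischaemia is very unlikely to leave an effect a week later. A uniform group can lower the ICC despite good precision, but within-subject SD and limits of agreement will show that precision directly.

I am confident that the remaining risks are small for the question being asked. We should go ahead as written to estimate between-day repeatability in these healthy young adults.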